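To learn whether a drug's effect requires two BRAF kinase molecules to pair, researchers mutate the surface where they meet. Unfortunately, the usual mutation also loosens the binding of certain drugs, probably because that surface communicates with the drug pocket. Pairing can then look more essential than it is. An edit's consequences needn't stop at its purpose.

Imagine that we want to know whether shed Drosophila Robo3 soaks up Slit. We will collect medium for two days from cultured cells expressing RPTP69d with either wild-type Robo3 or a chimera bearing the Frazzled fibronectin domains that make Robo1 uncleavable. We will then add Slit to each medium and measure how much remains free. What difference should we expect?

Notice that we are trusting a remodelled protein to differ in just one respect. But a region that supports one activity often supports another, and the assay adds their effects together. Shedding is our equivalent of pairing, and contact with RPTP69d, which raises surface Robo3, is our equivalent of drug binding. A difference between the media could reflect how much receptor reached the surface, and we would call it resistance to cutting.

Now for something you couldn't deduce from BRAF. In cultured cells this chimera loses detectable RPTP69d binding, but shows the same cleavage pattern as wild type. So don't expect ectodomain-free medium. Equal results could even make you dismiss a real Slit decoy.

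You need a different control, and none is yet validated. Find where Robo3 itself is cut, and try compact deletions or substitutions there. Accept one only if the cleaved fraction and released ectodomain both fall, it still binds Slit and RPTP69d, and RPTP69d still lifts its surface level.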